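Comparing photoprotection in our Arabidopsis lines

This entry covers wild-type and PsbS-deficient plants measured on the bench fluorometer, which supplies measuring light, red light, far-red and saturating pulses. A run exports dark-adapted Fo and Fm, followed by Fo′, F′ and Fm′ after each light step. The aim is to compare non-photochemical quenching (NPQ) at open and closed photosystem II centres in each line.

The customary calculation compares Fo directly with Fo′, but onboard far-red may increase the measuring light during Fo′ and make open-centre NPQ look too weak. Lines with little quenching are especially vulnerable.

1. Record an inert fluorescent standard at the run's settings, and calculate g = signal with far-red / signal without. Leaves are unsuitable because far-red changes their centre closure. Use a non-fluorescent blank to reveal additive offsets.
2. Divide all far-red readings by g. Fo − Fo′ is so small that even a 2% error matters.
3. Deduct photosystem I fluorescence from all values, since leaving it in also lowers NPQ. If it is unmeasured, try a range around 30% of Fo.
4. Compute NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1. The multiplier accounts for competing photochemistry.
5. Pulse every 30 seconds through five minutes of recovery, and regress Fm/F′ − 1 on NPQclosed using only points with reopened centres. Each pair is too close in time for appreciable relaxation, so the slope checks NPQopen/NPQclosed. Fit leaves individually because their intercepts can differ.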